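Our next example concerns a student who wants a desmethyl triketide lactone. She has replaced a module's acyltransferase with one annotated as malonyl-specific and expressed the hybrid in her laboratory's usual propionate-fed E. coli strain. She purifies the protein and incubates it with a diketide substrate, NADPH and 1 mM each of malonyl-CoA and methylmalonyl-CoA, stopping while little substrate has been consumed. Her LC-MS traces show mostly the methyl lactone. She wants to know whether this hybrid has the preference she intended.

A product ratio depends on both what an enzyme prefers and what it is offered. As a working model, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the selectivity of the whole module.

Recall when that causes trouble. Inside propionate-fed E. coli, methylmalonyl-CoA is boosted, while malonyl-CoA is tightly regulated and drawn into fatty acids. A sound malonyl-specific domain can then make mostly methyl product. For products made in those cells, you would add the importer MatC and the ligase MatB and feed malonate before passing judgment, since that can move the ratio over a hundredfold.

Now look at where her lactones were made. They formed in a tube, from purified protein and equal concentrations of the two extenders, and she stopped before either ran low. The cells only supplied the protein. Her concentration ratio is one, so the product ratio estimates S directly. She has no reason to engineer the host for this question.

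She should therefore analyse the assay in the ordinary way. First, she confirms both peaks against standards and checks that they are absent from a reaction without enzyme. Second, she converts peak areas into molar amounts using a calibration curve for each lactone. Third, she divides desmethyl by methyl for each replicate. Finally, she reports both amounts, the mean ratio and its spread, together with the assay conditions.

If the calibrated ratio is well below one, as the traces suggest, this module favours the methyl product and lacks the preference she wanted. That conclusion applies to the module as a whole, because the ratio does not tell her whether the acyltransferase or a later step is responsible. She can go straight on to trying another donor domain or different junctions.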